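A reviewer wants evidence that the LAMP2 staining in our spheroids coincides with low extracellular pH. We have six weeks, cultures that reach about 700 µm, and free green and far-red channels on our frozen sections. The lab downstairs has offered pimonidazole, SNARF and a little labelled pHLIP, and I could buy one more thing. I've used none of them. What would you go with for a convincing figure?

I'd go with pHLIP, and spend your purchase on a non-inserting control peptide, such as K-pHLIP, with the same dye. pHLIP inserts into membranes at low extracellular pH and can be seen in fixed sections alongside LAMP2. Pimonidazole reports hypoxia, which overlaps only partly with acidity. SNARF can measure pH in live spheroids, but that readout won't survive fixation and sectioning.

Order the control now, matched to their pHLIP variant, and check that the pHLIP dye fits a free channel, preferably far-red to avoid autofluorescence. You'll need fresh spheroids, because labelling must be done live. In the first two weeks, confirm that monolayers label more strongly at pH 6.3 than at 7.4, then pilot about 2 µM in low-serum medium at normal pH, allowing 24 hours for signal to build in the core. Small volumes in individual wells will stretch your supply.

Rinse briefly, fix in 4% PFA for about an hour, cryoprotect and cut 10 µm sections through the centre. Detergent can strip pHLIP, so compare signal before and after LAMP2 staining. If it drops, image pHLIP first, then stain and reimage the same section. If your claim concerns surface LAMP2, try staining without detergent and add a membrane marker, since sectioning also exposes lysosomes.

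For the figure, show pHLIP, LAMP2 and the merge, with the control peptide at identical settings. Plot all three signals against distance from the edge for five to ten spheroids in each of three experiments. You may see a moderate rim, a dip, then a much brighter interior, though this could vary with line and variant. Rim signal shared with the control suggests adsorption, so compare LAMP2 with the deeper zone where pHLIP rises and the control doesn't. Exclude the necrotic core, which is likely at 700 µm and can trap peptide, or harvest nearer 500 µm if it dominates. Since many things vary with depth, add a group grown with extra buffering at matched medium pH. If interior pHLIP and LAMP2 both fall, your case is much stronger. Describe pHLIP as marking acidic regions, as it gives no pH value.

If the pilot fails by week three, use the cell-impermeant form of SNARF for calibrated ratio imaging of live spheroids, then compare with LAMP2 profiles over the depth you can image. Avoid the AM ester, which reports intracellular pH. Add pimonidazole in green only if hypoxia is also in question.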